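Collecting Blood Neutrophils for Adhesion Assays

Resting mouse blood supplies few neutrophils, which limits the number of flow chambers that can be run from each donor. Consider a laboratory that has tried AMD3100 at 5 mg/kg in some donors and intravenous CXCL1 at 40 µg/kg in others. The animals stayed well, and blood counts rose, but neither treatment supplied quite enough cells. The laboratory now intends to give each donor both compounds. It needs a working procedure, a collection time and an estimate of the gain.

Decide the injection schedule before calculating yield. Because AMD3100 weakens CXCR4-mediated retention and CXCL1 promotes egress through CXCR2, a shared syringe looks efficient. Yet these doses, each tolerated alone, can kill mice rapidly when delivered together, and wild-type animals are not exempt. The same amounts have been tolerated when separated in time.

1. Administer AMD3100 at 5 mg/kg. Let 20 minutes pass, then administer CXCL1 at 40 µg/kg intravenously. Never premix them or give one straight after the other.
2. Try this in a few donors by the intended routes. Agree on humane endpoints beforehand and observe without interruption after CXCL1. Distress means stopping to review dose, route and interval.
3. Include single-agent and control groups, substituting vehicle at the matching times. State which injection marks time zero.
4. Take small blood samples before treatment and at one, two and three hours. Schedule later harvests at the peak.
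5. Divide each absolute neutrophil count by that donor's baseline. Report the count as well, since a low baseline exaggerates the ratio.
6. Expect around 8 times baseline from one agent and 10 to 14 times from the staggered pair. This roughly additive response at best about doubles the yield. Initially dilute combination samples twofold more for counting, and confirm that these donors stay well and exceed both single-agent groups.

If the aim is simply to obtain cells, intravenous KRH3955 at 2.5 mg/kg is an alternative that needs no CXCL1.

The evidence for lethality is slight, its mechanism is unknown, and findings vary among laboratories, so use the pilot to check tolerance and yield locally. The concern comes mainly from irradiated, marrow-reconstituted C57BL/6 males. It is unquantified in unirradiated donors and may not extend to lower doses, subcutaneous delivery or other CXCR2 agonists. Shorter intervals and the reverse order cannot be assumed safe.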